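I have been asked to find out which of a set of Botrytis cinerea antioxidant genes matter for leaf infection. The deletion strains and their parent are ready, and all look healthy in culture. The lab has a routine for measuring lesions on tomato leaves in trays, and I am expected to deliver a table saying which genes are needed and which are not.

The routine choice is detached tomato alone, but it can make weakened detoxification mutants appear normal. That warning rests on limited evidence, so I'll check directly, infecting attached bean, Nicotiana benthamiana and Arabidopsis alongside it. I'll test strain × host, accounting for plant and run, and split my table by host if supported. Afterwards I'll ask whether Arabidopsis with defective RBOHD activation helps mutants more than the parent. Mutant/parent on those plants, divided by mutant/parent on normal ones, should confidently exceed one if the oxidative burst is holding the mutants back.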